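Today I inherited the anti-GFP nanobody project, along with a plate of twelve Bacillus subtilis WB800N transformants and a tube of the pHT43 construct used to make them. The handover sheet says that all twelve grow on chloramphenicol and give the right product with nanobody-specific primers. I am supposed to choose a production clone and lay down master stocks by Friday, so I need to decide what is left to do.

Above all, I need to see free plasmid on a gel. I will restreak the clones, grow them alongside plain WB800N, and give each pellet 1 mg/mL lysozyme for 30 minutes at 37 °C before miniprepping. Uncut and digested samples will go next to DNA from the original tube. I will keep a clone only if it shows free plasmid and all the predicted fragments while the host lanes show neither.

The handover results cannot settle this, because the strain has an old pBR322 derivative at ispA. Its bla, ColE1 origin and neo-split cat give my vector places to recombine. An integrated cassette would survive selection and amplify nicely, yet might make less nanobody from fewer copies. Backbone primers would be even less help, since they should amplify the host alone.

I have no figure for how common integration is, so I will prep all twelve. If the lanes are too faint, I can recover plasmids in E. coli and digest several, remembering that rare excised circles could fool me. If none passes, I will move to KO7.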